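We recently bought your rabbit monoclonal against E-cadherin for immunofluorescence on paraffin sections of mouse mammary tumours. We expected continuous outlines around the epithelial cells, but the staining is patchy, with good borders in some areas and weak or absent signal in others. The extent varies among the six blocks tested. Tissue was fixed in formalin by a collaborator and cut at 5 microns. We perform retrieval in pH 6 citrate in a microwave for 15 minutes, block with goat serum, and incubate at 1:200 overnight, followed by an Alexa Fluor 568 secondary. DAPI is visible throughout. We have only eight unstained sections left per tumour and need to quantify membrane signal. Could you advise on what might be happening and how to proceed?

Uneven fixation or retrieval is the likeliest cause, although tumours can also lose E-cadherin. Check normal ducts within the weak areas: if their borders are crisp, the loss is probably real.

1. Ask about fixation times. Good edges with weak centres suggest underfixation, which retrieval cannot fully repair.
2. On spare mouse tissue, compare citrate with Tris-EDTA, pH 9, for 20 minutes at 95 to 98°C in a steamer, which heats more evenly. Try 1:100 and 1:200.
3. Dewax in fresh xylene and keep sections wet and fully covered.
4. Confirm on one section each from your best and worst blocks, then stain all six together.

For quantification, use identical imaging settings and a pan-cytokeratin costain to select epithelium, so negative cells still count. If patches persist, try an antibody against another epitope.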